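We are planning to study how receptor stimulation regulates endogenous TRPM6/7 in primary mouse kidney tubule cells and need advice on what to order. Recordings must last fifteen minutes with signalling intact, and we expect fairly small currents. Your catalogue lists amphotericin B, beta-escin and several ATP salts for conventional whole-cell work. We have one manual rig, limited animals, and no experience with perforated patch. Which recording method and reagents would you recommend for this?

I would order amphotericin B for perforated patch. Its pores preserve signalling molecules, whereas beta-escin lets ATP and other small molecules escape. You won't need pipette ATP.

Make a fresh 60 mg/ml stock in dry DMSO and sonicate it into caesium internal at 240 µg/ml. Keep it dark and remake every two hours. Fill the tip with drug-free solution, backfill, and allow 10 to 30 minutes for access below about 25 MΩ. Practise on a cell line first to save animals.

Native magnesium and MgATP keep currents small, so order NS8593 too and use 10 to 30 µM at the end to help identify them. If they are unresolvable, fall back on whole-cell with 1 to 2 mM MgATP, 0.3 mM GTP and time-matched controls. Kinases need MgATP, but higher levels can suppress much of the native current even with TRPM6 present. Check amplitude against a nucleotide-free internal, and signalling with a positive control.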